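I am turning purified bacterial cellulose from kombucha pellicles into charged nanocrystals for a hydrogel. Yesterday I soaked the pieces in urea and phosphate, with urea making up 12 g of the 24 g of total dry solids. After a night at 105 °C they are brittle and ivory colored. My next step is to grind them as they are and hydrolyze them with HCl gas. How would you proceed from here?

Put the pieces back at 105 °C, with ventilation, until their mass almost stops falling, a little above 12 g. Removing urea and its labile products takes roughly two to three days altogether. Brittleness only tells you that water has gone. Unwashed cellulose with an unfinished cure goes black almost on contact with HCl gas, without any heating, and stays black.

The timing is not established for pellicles, so weigh them morning and evening. Once the readings flatten, try one ground fragment in the gas. Blackening means the others need longer.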